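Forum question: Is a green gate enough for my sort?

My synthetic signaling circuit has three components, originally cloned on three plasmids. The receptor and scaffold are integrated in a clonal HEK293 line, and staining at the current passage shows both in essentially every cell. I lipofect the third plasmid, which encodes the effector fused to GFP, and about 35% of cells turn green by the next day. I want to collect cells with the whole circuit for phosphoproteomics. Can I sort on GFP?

Best answer: Your receptor and scaffold are already expressed throughout a clonal line, which leaves just one component dependent on transfection. Since that component carries the GFP, you can sort on green.

A single color becomes unreliable when several plasmids are introduced transiently together. Cells often express only part of such a mixture, and with three plasmids roughly half of the expressing cells may be incomplete. That situation calls for a reporter on each plasmid and a gate on every color. In your cells, staining has already established the other two components, so further reporters or a correction factor would add nothing useful.

Exclude debris, doublets and dead cells. Set the GFP boundary with a mock transfection of the same clone, and collect the cells above it. Rerun a small aliquot to confirm purity. To size the culture, divide the number of cells you need by 0.35, then add a margin for dead cells and sorter losses. Pass your control cells through the sorter too, because handling can alter phosphorylation.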